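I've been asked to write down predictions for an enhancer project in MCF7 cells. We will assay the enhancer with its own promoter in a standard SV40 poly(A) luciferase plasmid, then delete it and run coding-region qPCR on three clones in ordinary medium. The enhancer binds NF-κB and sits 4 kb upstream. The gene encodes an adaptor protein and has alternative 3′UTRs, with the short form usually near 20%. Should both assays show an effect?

They look like independent tests, but neither can see a change in how transcripts are ended. One forces that step to completion, and the other adds its alternative outcomes together. Two methods that share a blind spot will agree with each other whether or not they are right.

In the plasmid, SV40 leaves almost no uncleaved RNA to be rescued. At the locus, a transcript that passes the apparently weak proximal site can still end at the distal one, and coding-region primers count it either way. A transcriptional enhancer could show in both assays, but one acting on cleavage might show in neither, and I would take the double negative as proof of inactivity.

My prediction must allow for an enhancer that increases mature short mRNA through more efficient cleavage, with no more transcription. That is only a possibility for this gene, so I'll test it. I'll make promoter-only and promoter-plus-enhancer reporters carrying some 100 bp of the proximal site in place of SV40, and run all four at equal molarity. A processing enhancer should lift output and lower read-through at the weak site. For the clones, I'll add primers specific to the long UTR, express that signal relative to total mRNA, and include TNF to activate NF-κB, since a deletion may do little at rest.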